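A hasty reader might blame poor induction when cultured 293T cells yield less product after a rinse meant to remove a repressing drug. Yet the rinse itself probably loosens the weakly attached cells, although detachment doesn't explain every decline.

Likewise, droplets of ionic liquid on a carbon-coated support seem to show how carbon is wetted. At larger doses, however, the liquid can displace the coating and sit on exposed support. In both cases, adding liquid can alter a layer that was assumed to be fixed.

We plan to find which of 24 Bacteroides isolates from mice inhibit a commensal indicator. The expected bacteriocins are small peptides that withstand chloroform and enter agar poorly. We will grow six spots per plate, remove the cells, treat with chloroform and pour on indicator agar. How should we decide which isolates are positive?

Here too, liquid meets a layer with little to anchor it.

| Case | Layer | Liquid | Misreading |
|---|---|---|---|
| Culture | Cells | Rinse | Poor induction |
| Wetting | Carbon | Ionic liquid | Support taken for carbon |
| Screen | Surface peptide | Molten agar | Wrong isolate credited |

Unlike the rinse, the overlay is essential, so the scoring must allow for it. It apparently sweeps some of these peptides into streaks and distant patches, which can be real activity without revealing its origin.

Mark the footprints and pouring direction. Log cleared footprints, attached streaks and detached patches separately, and never assign a patch by proximity. Leave overlapped isolates unresolved. Retest candidates one per plate, with a producer-free control, and accept recurring inhibition of any shape.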